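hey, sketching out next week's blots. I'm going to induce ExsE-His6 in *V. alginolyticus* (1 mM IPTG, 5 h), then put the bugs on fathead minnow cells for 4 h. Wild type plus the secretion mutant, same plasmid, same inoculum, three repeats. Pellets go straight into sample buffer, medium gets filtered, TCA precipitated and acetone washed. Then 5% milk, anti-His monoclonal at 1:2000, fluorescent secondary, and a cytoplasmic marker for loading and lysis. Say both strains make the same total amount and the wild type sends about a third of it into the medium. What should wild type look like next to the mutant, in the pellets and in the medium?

With equal totals, whatever the wild type exports comes out of its pellet, so it keeps about two thirds while the mutant keeps essentially everything.

Anti-His can pick up the odd histidine-rich bacterial, fish or serum protein, but to fool you that protein would have to run right alongside ExsE, which is very small, and rival an induced, tagged protein in signal. Most background would also be shared between strains. Even if the wild type damages more fish cells, their released proteins are unlikely to give a strong band at just that size, so I wouldn't expect this to alter the pattern.

In the pellets, expect a clear ExsE-His6 band in both, with wild type at roughly two thirds of the mutant after normalising to your marker. In the medium, expect a clear wild-type band and little or nothing from the mutant, with the cytoplasmic marker essentially absent from both. For equal culture equivalents, that wild-type medium band should be about half as strong as its own pellet band, or somewhat less after precipitation losses.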